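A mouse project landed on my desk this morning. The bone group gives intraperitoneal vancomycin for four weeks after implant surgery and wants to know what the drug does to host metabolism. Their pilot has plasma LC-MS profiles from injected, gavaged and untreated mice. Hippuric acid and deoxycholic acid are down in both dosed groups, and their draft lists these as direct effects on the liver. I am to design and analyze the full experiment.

If I accepted that list, I could be blaming the liver for changes made by bacteria. It assumes that injected vancomycin leaves the intestine alone. Yet poor absorption and renal clearance do not stop some drug from getting there, and in rats repeated intraperitoneal dosing lowers secondary bile acids and hippuric acid much as gavage does, though usually less. That evidence is thin, delivery through bile is only a hypothesis, and I have to verify it in mice.

My priority, then, is to measure fecal vancomycin and community composition in the injected mice as well as the gavaged ones. A stable community won't settle the matter, because metabolites can move while composition barely does.

I need a vehicle group for each route, plus concurrent untreated mice. I'll bleed on days 7, 14 and 28, at the same hour after the same fast. Group sizes will come from the pilot variance, since cholic acid can span a thousandfold among control rats and mice may be noisy too.

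For each metabolite I'll calculate log10(value / median of concurrent untreated controls), fit treatment and day as fixed effects with mouse as a random effect, and contrast each arm with its vehicle. Then I'll cluster the t-values of the responsive metabolites by Ward's method.

If the injected arm sits with the oral arm and several secondary bile acids fall on repeated days, I will neither call it a host-only profile nor subtract it, as that could understate the bacterial contribution. Rising taurine-conjugated primary bile acids would point more selectively to gut exposure, but flat levels wouldn't exclude it.

Hippuric acid can't decide this alone. I expect it to drop by either route, and making it requires host glycine conjugation. Vancomycin can also damage kidneys, so I'll check injury markers before assigning that drop to bacteria.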